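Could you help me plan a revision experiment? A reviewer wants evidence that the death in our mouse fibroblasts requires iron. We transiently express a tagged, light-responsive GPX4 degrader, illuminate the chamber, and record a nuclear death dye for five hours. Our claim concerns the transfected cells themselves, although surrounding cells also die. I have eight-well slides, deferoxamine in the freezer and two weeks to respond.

Order 2,2′-bipyridyl today and build the experiment around it, because it passes through membranes. Your deferoxamine enters slowly by endocytosis. With such a fast trigger, it may protect only the surrounding cells even after hours of loading, handing the reviewer a false negative.

In week one, check that fibroblasts tolerate 100 µM bipyridyl in darkness for six hours. If they do not, use less or image for less time.

In week two, compare four treatments: 0.1% DMSO, 100 µM bipyridyl from a 100 mM DMSO stock, 100 µM deferoxamine, and 3–5 µM ferrostatin-1. Start each about 45 minutes before illumination and do not wash it out. Keep both chelators, since experience differs between laboratories and you need to see how your fibroblasts respond.

Photograph the tag before it degrades, then report areas under the death curves separately for transfected and surrounding cells. Bipyridyl protection of the transfected group supports your claim, with ferrostatin-1 corroborating ferroptosis because bipyridyl also captures other metals. Finally, confirm GPX4 loss during chelation and illuminate a degron-free control.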